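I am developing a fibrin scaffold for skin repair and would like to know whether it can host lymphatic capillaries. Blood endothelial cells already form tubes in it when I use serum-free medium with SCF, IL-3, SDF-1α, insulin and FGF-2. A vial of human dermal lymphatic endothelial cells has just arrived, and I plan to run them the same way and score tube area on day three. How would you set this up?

Tube area arises when embedded cells hollow out and join, so it reflects the medium as well as the scaffold. Given only your five factors, lymphatic cells largely build cords that appear to disassemble, and you could wrongly blame the fibrin.

As soon as the gels set, feed with your medium plus 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin. Refresh everything at 48 hours. Expect open, branching tubes by 72 hours, without VEGF-C or phorbol ester. The evidence is mainly visual, so include factors-only gels and verify lumens by confocal sectioning.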